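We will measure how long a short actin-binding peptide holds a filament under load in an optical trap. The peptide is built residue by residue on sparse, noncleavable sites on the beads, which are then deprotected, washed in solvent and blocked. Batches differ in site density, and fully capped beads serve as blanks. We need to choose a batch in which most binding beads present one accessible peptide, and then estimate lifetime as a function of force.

Any bead showing a clear loaded attachment will count as active, provided the blanks almost never bind.

That rule would be unsafe for beads incubated with a soluble protein. Some of that protein can adsorb to the blocking layer and give a single event, probably ending when load pulls it off. Such experiments need ligand-free beads exposed to the full protein, together with a requirement for repeated binding. Our peptide, however, is grown from its covalent anchor, and the blocked beads never meet free peptide. There is no adsorbed population to screen out, so a bead with just one event will stay in the analysis.

We will give every bead the same generous search time and select a batch with an active fraction f near 0.1. Mean occupancy is λ = −ln(1 − f), and the expected share of active beads with several accessible peptides is 1 − λexp(−λ)/f, or about 5%. We will compare this with the share showing multistep release, then fit lifetime against force using beads that release only in single steps.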